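Biological functions share parts, so when you remove one you may damage another without knowing it.

In fruit flies, a single RNA can encode two proteins. A point mutation assigned to the first can also lower the second, possibly by affecting the RNA's stability or translation. Restore only the first, and the flies survive but remain impaired. Supply both, and they do much better.

Or take TKS5, a scaffold protein recruited to vesicles inside cells. A double mutation intended to stop it binding lipids abolishes recruitment, so lipids look essential. Yet one of the two substitutions breaks its association with a membrane protein, and that accounts for most of the loss.

Each time, the label on the mutant names one defect while the experiment measures two.

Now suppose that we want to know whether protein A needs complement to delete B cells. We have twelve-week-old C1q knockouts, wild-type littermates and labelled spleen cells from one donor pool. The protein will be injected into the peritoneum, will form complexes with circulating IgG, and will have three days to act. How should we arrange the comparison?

Our label says "no C1q". The counterpart of the second fly protein, or of TKS5's partner, is the antibody pool, which a lifetime without an immune gene may alter. Poorer complexes would mean less deletion, and we would give complement too much credit. That explanation is still an inference, but we can do as the fly geneticist does and supply the second component.

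So give both genotypes the same IgG before challenge. Equal serum totals are insufficient, because subclasses range from ineffective to fully effective. Inject 1 mg of polyclonal human IgG intraperitoneally, transfer cells 24 hours later, and challenge four hours after that. Cross genotype, supplementation and protein A or vehicle to make eight groups. If supplementation closes the gap at 72 hours, conclude that C1q is not required under those conditions.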